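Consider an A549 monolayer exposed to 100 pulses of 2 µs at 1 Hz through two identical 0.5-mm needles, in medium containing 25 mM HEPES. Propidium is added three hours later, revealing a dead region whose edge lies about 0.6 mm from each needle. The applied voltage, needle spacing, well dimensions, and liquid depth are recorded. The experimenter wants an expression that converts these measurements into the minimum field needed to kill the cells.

Use the images as they are, and take the simulated field at the lesion edge as the threshold.

That reading can fail when lethal trains of pulses lasting about 100 µs or longer cover a thin cathode with bubbles and redistribute the current. A wider cathode is then needed. These pulses last only 2 µs, within the range of 10 µs or less where matching thin needles serve. Staining at three hours also allows resealing while preceding the overnight detachment and repopulation that can shrink lesions and inflate thresholds.

The formula follows from how the lesion forms.

1. In a medium of uniform conductivity, field is proportional to voltage. Simulate the recorded needles, well, and liquid depth at 1 V, and call the field per volt about 5 µm above the floor e. At voltage V, the cells experience V × e.
2. Cells die wherever this exceeds their threshold. Since the field weakens away from the needle, killing stops where the two are equal.
3. Locate that point by measuring r from the anode center to the edge, perpendicular to the line through both needles. The anode is preferred because cells can peel near the cathode. The present edge lies within the working range of 0.3–1 mm from the electrode.
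4. The equality gives threshold = V × e(r). As e falls approximately as 1/r, a 5% error in radius produces about a 5% error in the opposite direction.
5. The threshold should not depend on V, so a second voltage should shift the edge and return the same answer. Test this, and check for warming with a thermochromic sheet below the tips.

Reports from different labs are mixed, so confirm that the needles stay clear and, if the line is new to you, check lesion timing in spare wells through 24 hours. The result describes this pulse duration, number, and rate, and tissue requires its own validation.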